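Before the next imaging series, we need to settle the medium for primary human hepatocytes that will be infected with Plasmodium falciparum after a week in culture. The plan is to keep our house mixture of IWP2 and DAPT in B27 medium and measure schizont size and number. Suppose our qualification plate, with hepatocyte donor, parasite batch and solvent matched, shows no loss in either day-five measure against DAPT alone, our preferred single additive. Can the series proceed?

1. Recall when a mixture needs questioning. In week-old human hepatocytes, the cocktail of forskolin, SB431542, IWP2, DAPT and LDN193189 supports P. falciparum schizonts poorly despite containing three individually helpful compounds. One additive is therefore the default when a mixture has only its ingredients or reputation to recommend it.
2. Note how ours was judged. The matched plate assessed the whole mixture on parasite size and number, which is the evidence needed.
3. Start the series with the house mixture unchanged, because it costs nothing on either readout.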